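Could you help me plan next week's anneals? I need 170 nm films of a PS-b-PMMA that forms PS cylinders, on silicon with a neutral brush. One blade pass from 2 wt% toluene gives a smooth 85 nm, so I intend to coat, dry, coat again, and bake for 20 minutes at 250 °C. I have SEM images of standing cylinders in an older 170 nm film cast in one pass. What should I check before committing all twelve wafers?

Check orientation first, because your cylinders may lie down even at the same total thickness. A blade pass can leave the coat beneath it largely intact. On heating, each coat apparently forms domains before chains mix across the boundary, and those domains slow further mixing. The orientation chosen then can outlast your bake.

1. Measure thickness after each pass. A total near 170 nm suggests that the first coat survives. If it falls well short, adjust solvent, concentration and speed, starting within 1–3 wt% and 15–35 mm/s with a gap near 50 µm. Substantial redissolution should weaken the layering effect.

2. Give most of your attention to an annealed 85 nm coat, since this is your basis for prediction. If its cylinders lie flat, expect a horizontal stack. If they stand, the working prediction is that the two layers will line up and fuse. Test either prediction, because a buried boundary differs from a brush or air. PS cylinders can be vertical in one thick coat yet horizontal in two thin ones.

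3. Use the same polymer for both coats. If you later combine different ones, try both coating orders, and expect stacked native structures followed by hybrids. Annealing the lower coat beforehand makes it a stronger template.

4. Heat two-pass pieces beside fresh one-pass 170 nm controls at 250 °C. Quench pairs below the glass transition at about 5, 60, 300 and 1200 seconds. A difference that fades is transient, while one that remains suggests kinetic trapping.

5. Infiltrate the PMMA with metal oxide, remove the polymer, and image cleaved edges. Follow the cylinders down to the wafer. A seamless film may still owe its orientation to layering.

Separate early ordering is inferred, and the orientation evidence is qualitative, so let these pieces decide. If the stack lies flat, coat your wafers in one pass.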